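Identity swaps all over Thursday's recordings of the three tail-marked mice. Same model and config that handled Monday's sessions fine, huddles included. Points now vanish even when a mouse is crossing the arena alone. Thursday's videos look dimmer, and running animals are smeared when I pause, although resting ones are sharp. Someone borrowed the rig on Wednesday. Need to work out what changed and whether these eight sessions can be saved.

The exposure time is almost certainly longer, since smeared runners with sharp resting mice means motion blur. Most likely the lights were dimmed or moved, or the lens aperture was closed down, and auto exposure compensated. Blur erases both body points and tail marks, hence the swaps.

Ask the borrower what they touched, and compare Monday's and Thursday's frame rates and counts, because long exposures can lower the frame rate and distort your speeds. Restore the light and aperture, lock exposure at about 2 to 4 ms, and test on a running mouse. Save those settings as a preset.

The eight sessions are probably partly recoverable. Try brightening one clip and rerunning it, though that won't undo blur. If gaps persist, label 150 to 200 Thursday frames, favoring runners, and fine-tune with your original labels included and motion blur augmentation on. Then interpolate short gaps and correct swaps by hand, using the tail marks whenever a mouse pauses.

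Check a few minutes against manual scoring. Zone times and distance from body centers have a good chance of surviving, while fine posture during running probably won't. If identities remain uncertain, use group measures or record again. Keep recording day in the analysis, especially if Thursday held mostly one treatment group.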